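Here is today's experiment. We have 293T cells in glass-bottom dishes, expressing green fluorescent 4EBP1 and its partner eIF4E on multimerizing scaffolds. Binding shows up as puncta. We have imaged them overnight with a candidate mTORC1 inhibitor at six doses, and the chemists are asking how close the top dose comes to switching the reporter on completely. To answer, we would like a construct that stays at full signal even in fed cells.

The textbook choice is 4A, meaning T37A/T46A/S65A/T70A, and its weakness here is that it still responds to mTORC1. Inhibit the kinase and more puncta appear. Measured against untreated 4A, our chemists' compound could look completely effective while doing only part of the job. And if it raised puncta in 4A too, we might wrongly call it an artifact.

Why would that happen? Presumably mTORC1 controls other sites, directly or indirectly. We don't know which, so tossing in S83A is no dependable repair. Instead, we mutate the whole set of serines and threonines in 4EBP1 to alanine. A less explored alternative is to swap residues 13 through 16, the RAIP docking motif, for alanines.

Then we make the construct prove itself. Run it beside wild type and 4A, with and without Torin1, comparing cells of similar brightness. Begin at 50 nM for 12 hours and adjust using wild type, since 293T cells are relatively insensitive. Accept it only if vehicle already gives the same high score as drug. Results from other groups are mixed, so look at those 4A dishes yourself.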